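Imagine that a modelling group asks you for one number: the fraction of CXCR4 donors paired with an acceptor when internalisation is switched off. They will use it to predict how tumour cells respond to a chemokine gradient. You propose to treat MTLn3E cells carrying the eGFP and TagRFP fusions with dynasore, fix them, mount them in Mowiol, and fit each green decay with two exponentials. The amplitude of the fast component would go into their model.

Now, what makes you think the fast component belongs to a receptor? In this preparation, dynasore treatment lays diffuse fluorescence over both channels, most likely from drug that survives processing. The apparent lifetime collapses to around a third of normal, whereas ligand-driven dimerisation trims off only a tenth or so. Your fit would count the extra fast light as paired donors, and every prediction about the gradient would inherit that inflated number.

So secure the input first. Switch off internalisation by depleting dynamin, and confirm that it is off. Anyone who prefers another inhibitor owes you three controls: wells without cells, cells without tags, and cells with the donor alone. Each gets drug or vehicle and the complete protocol. Measure lifetime and raw intensity in both colours, before fixation and after mounting, and look for added light or a faster donor decay.

Could you just fit a background term? Only trust that once it returns treated donor-only cells to their vehicle lifetime. The number you send the modellers should come from the knockdown cells.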